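A worm researcher would naturally assume that the most selective silencing gives the clearest answer. Yet switching off one neuron type can spare odour learning, while switching off a larger set that includes it almost erases learning. The other neurons probably fill in, though the selective tool may simply be weaker.

A microscopist might similarly trust a mutant lamin, a protein of the nuclear lining, because it sits at the rim of the nucleus. But its fatty tether can keep it there despite poor assembly. Comparing mutant and normal protein without the tether exposes the fault.

In each case, the readout can stay normal because something else maintains it.

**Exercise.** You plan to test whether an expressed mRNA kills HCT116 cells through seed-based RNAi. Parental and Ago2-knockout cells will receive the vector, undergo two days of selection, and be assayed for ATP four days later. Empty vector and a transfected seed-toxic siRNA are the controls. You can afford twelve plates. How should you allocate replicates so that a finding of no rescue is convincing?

**Solution.** ATP records survival regardless of how the killing occurs, and only one possible mediator has been removed. Ago2 matches the silenced neuron or the damaged assembly contact, while the other Argonautes match the remaining neurons or the tether. If they carry the effect, extra replicates will only make you more confident in wrongly excluding RNAi.

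The siRNA offers no guarantee. Its effect can disappear without Ago2 while expressed shRNAs still kill, probably through other Argonautes. This is not found consistently across labs, so spend some wells checking it.

Run four independent experiments of three plates each. In both genotypes, include two known seed-acting shRNAs and a scrambled control, with the mRNA's vector, selection and timing. Verify expression and analyse these controls first. If they are rescued and the mRNA is not, you have evidence against RNAi. If they persist too, report only that Ago2 is unnecessary in these cells.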